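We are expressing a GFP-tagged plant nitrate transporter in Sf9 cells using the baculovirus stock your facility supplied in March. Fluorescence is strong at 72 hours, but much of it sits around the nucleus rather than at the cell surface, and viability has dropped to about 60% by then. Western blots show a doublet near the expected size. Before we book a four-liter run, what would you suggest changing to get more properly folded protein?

I'd harvest earlier, at around 48 hours, and slow expression down. Perinuclear fluorescence with 60% viability suggests that protein is backing up in the ER late in infection. Some may still be folded, since infected cells have swollen nuclei and many plant transporters normally sit in internal membranes, so judge by fluorescence size exclusion (FSEC) rather than surface signal.

Before booking four liters, run these comparisons in 25–50 mL cultures:

1. Vary the harvest time. Infect cells at about 2 million per mL and over 95% viability, then sample at 36, 48, 60 and 72 hours. Aim to harvest with viability above 80%.
2. Lower the temperature. Shift a parallel set from 27 °C to 20–22 °C about 16–24 hours after infection, and sample through 96 hours, since expression will be slower.
3. Adjust the virus dose. Compare MOIs of roughly 0.5, 2 and 5. Retiter the March stock first, as titer falls in storage, and amplify from an early passage if needed.
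4. Measure folded yield. Solubilize equal cell numbers in 1% DDM with 0.1–0.2% CHS and protease inhibitors for an hour at 4 °C, ultracentrifuge and run FSEC. Try LMNG alongside it. Choose the condition with the largest symmetric peak and least void material.

The doublet may simply be folded and unfolded GFP fusion, which migrate differently. Run unboiled samples and image in-gel fluorescence before blotting. If only the lower band fluoresces, the upper one is probably misfolded, and their ratio makes a handy screen. If both fluoresce, a collapse after PNGase F indicates glycosylation, while a lower band that grows with time suggests proteolysis.

If FSEC remains poor, try High Five cells, move the GFP to the other terminus or trim disordered ends. A weaker, earlier promoter or another ortholog would be my next step. Once you have a good peak, confirm it at 500 mL with the same virus batch, then scale up.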